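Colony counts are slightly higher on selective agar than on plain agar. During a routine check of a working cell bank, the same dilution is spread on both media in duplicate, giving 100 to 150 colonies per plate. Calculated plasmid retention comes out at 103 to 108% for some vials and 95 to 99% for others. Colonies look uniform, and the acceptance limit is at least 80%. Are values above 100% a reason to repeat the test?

No. Values of 103 to 108% are what you would expect from a bank in which essentially every cell carries the plasmid. Provided your usual controls were satisfactory, all of these vials pass.

Retention is the ratio of two separate counts, each with its own sampling error. Duplicate plates of 100 to 150 colonies give about 250 colonies per medium, so chance alone produces a standard deviation of about 6% on each total and about 9% on the ratio, before any pipetting or spreading error. A bank with complete retention will therefore read above 100% about half the time. Your whole range of 95 to 108% is within that scatter, so there is no evidence that the vials differ from one another either.

To finish the check:

1. Record the raw counts and calculated percentages as obtained, capping them at 100% only if your procedure requires it.
2. Confirm that the selective agar lot passed its check with the plasmid-free host, since plates with inactive antibiotic would also give about 100%.
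3. Report a pass, with a comment such as "Values above 100% are within expected plate counting variation."

An investigation would be worthwhile if selective counts were higher in nearly every vial over several runs, or if ratios repeatedly exceeded about 120 to 125%. In that case, look first for poor recovery on the plain agar, such as older or overdried plates or a different base medium, and then at mixing and plating order. Making both agars from the same base, remixing the dilution before each aliquot and alternating between plate types prevents most of this bias.

If you ever need a tighter estimate, for example for a result near the 80% limit, patch 100 to 200 colonies from plain agar onto selective and then plain plates. This scores the same colonies on both media and removes the noise of comparing separate aliquots.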